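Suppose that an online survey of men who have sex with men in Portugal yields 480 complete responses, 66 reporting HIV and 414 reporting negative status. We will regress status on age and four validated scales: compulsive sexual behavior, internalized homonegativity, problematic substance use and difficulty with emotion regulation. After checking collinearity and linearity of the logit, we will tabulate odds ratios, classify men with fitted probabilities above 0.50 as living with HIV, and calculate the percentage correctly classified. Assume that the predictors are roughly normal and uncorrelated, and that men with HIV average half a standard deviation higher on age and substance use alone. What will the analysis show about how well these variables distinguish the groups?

The separation built into these assumptions comes first. Two independent shifts of half a standard deviation combine to about 0.71 standard deviations, corresponding to an area under the ROC curve of roughly 0.69. Age and substance use should each have an odds ratio near 1.65 per standard deviation. With standard errors of roughly 0.14 on log odds ratios of 0.5, both will probably be significant, while the other three should lie near 1.

The difficulty is applying a 0.50 cutoff when only 13.75% of respondents have HIV. The baseline log odds are about −1.84, so a man's predictors must add 1.84 before he is classified as positive. Among men with HIV, that contribution averages only 0.25, with a standard deviation of 0.71. Roughly 1% of them will cross the threshold, along with about 0.2% of negative men, or around one person from each group. Overfitting could add a few more, but too few to alter the picture.

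The analysis will therefore report about 86% correctly classified, with sensitivity near zero and specificity near 100%. Labelling everyone negative already scores 414 out of 480, or 86.25%, so the percentage reflects the group sizes. It would look much the same with useless predictors, and the classification table will conceal the real but modest discrimination. The odds ratios should be reported with a cross-validated ROC area, expected a little below 0.69. If classification is needed, a cutoff near 0.14 would give sensitivity and specificity of roughly 64% each.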